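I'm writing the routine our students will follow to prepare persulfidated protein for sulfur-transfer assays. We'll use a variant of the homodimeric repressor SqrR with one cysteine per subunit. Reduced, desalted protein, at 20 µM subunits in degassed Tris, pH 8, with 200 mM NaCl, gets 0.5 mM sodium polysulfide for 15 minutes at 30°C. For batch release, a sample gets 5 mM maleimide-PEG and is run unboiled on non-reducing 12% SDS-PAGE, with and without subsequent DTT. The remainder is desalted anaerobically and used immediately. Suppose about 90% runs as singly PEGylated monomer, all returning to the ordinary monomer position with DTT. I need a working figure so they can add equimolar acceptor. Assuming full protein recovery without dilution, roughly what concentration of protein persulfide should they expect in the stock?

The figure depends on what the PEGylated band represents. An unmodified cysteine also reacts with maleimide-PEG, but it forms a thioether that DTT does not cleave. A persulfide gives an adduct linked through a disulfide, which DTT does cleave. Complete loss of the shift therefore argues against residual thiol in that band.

This identifies the linkage after labeling, but the acceptor will meet protein that was never labeled. Converting 90% of 20 µM into 18 µM requires free persulfide to be the only precursor of that band, and the gel offers no test of this.

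There is another precursor, identified by experiment rather than by deduction. Polysulfide can join single-cysteine subunits covalently, probably through a chain of sulfur atoms, and these dimers can come apart during maleimide-PEG treatment to give the same DTT-reversible monomer. Even a completely dimeric preparation can do so. Ordinary disulfide dimers survive labeling, so an oxidized control would give no warning. The evidence is narrow and the extent differs among variants, leaving this one undetermined.

The stock could thus contain anything from almost no free persulfide to about 18 µM, and equimolar acceptor cannot be set from these lanes. The routine should include an unlabeled, unboiled sample of the final stock on the same non-reducing gel. Students should divide monomer intensity by monomer plus dimer intensity and multiply by 20 µM. Given 90% reversible labeling, up to 2 µM of that monomer may be something else, so a half-dimeric stock would hold roughly 8 to 10 µM persulfidated sites. They should choose the acceptor concentration only after making that measurement.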